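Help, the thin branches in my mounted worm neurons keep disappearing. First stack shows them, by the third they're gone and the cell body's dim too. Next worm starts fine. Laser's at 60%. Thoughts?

This looks like photobleaching. The cell body dims too and each new worm starts fine, so the thin branches are probably just dropping below detection first.

1. Cut the laser to about 5 to 10% as a starting point, since actual power varies between instruments. Compensate with detector gain or camera binning.
2. Reduce exposure per stack. Crop to the neuron, limit the z range, use about 0.5 µm steps and a dwell time near 1 µs, and minimise averaging. Opening the pinhole to 1.5 Airy units collects more light.
3. Find worms in transmitted light, avoid lingering in live view, and take the most important stack first.

To check, take one stack of a fresh worm, wait in darkness for as long as your series usually takes, then take another. If it stays bright, light is responsible. If it fades anyway, refocus to exclude drift, then suspect a drying or oxygen-starved mount. For live worms, use a fresh 2 to 5% agarose pad, avoid azide, and image within about 20 minutes. For fixed worms, use an antifade mountant.

If low power leaves too little signal, move to a spinning disk or a brighter membrane-targeted reporter. Score branches only from first stacks in your existing data, and exclude live neurons that have beaded, which suggests damage.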